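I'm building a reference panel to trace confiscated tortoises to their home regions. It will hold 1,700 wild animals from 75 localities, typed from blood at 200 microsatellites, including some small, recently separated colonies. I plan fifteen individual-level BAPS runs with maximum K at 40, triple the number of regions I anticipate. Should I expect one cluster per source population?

Best answer: Notice that your fifteen runs all begin under the same constraint. Whatever error comes from a shared condition is invisible in the scatter among repeats. Brain imagers meet this with a noise-removal program that starts randomly: fixing its seed gives repeatable output, yet another seed can reverse which processing method looks best.

Your equivalent of the fixed seed is the 40. In BAPS, that number also restricts how finely the animals are split at the outset, and small groups missed then may never be recovered. You could get a consistent undercount, and later trace colony tortoises to a larger neighbouring population.

A panel this size may need a maximum in the hundreds. First cluster the localities as groups, trying ten runs at K = 30, and note the best log marginal likelihood. With identical animals, loci and model, your individual-level search ought to score at least as well. Try ceilings of 100, 300, 500 and 800 until it does and the gains cease, then build your panel from the top-scoring partition.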